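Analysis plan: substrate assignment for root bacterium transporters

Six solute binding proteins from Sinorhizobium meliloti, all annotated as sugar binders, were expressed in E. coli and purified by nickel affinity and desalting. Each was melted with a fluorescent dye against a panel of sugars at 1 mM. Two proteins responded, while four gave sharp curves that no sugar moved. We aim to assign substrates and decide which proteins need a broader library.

Unmoved curves arise when the panel lacks the ligand, but also when a protein keeps a host metabolite through purification. Such a preparation can ignore its true ligand at millimolar concentration, then shift by around 10 °C once stripped. We will therefore score the four proteins as unresolved and proceed as follows.

1. Each will be dialysed against four successive buffer changes with strong agitation, since released ligand can rebind during a single dialysis.
2. The original sugar panel will be repeated at 1 mM with 30 µM protein. This retest must precede any library expansion.
3. Proteins that stay flat will be unfolded in 6 M guanidine hydrochloride, refolded through two dialyses, filtered, checked for cooperative melting and screened again.
4. Shifts of about 2 °C or more will go to isothermal titration calorimetry, along with related sugars.

Only proteins still unresponsive will meet other compound classes. How often retained metabolites explain negative screens is unknown, so we will report shifts before and after treatment and list remaining negatives as unassigned.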